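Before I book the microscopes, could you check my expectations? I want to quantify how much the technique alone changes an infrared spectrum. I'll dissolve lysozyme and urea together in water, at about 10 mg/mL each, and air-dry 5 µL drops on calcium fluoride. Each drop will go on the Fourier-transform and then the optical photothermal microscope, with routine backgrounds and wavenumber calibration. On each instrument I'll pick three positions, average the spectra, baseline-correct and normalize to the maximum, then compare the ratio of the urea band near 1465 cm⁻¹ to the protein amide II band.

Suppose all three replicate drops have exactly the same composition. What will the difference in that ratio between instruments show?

A drying drop does not keep its ingredients evenly mixed. Outward flow carries protein towards the rim, while urea stays dissolved until late and then tends to crystallize. At equal masses, I would expect urea-rich crystals and protein-rich regions on scales of micrometres to hundreds of micrometres.

The Fourier-transform microscope typically averages over tens of micrometres, whereas the photothermal probe reads a spot of roughly half a micrometre. Could three positions average out the unevenness? That would need local variation to be small beside the instrument effect, but here one spot could be nearly pure urea and the next mostly lysozyme. The ratio could vary severalfold, easily swamping the difference you are after. Crystal orientation also changes the urea band under a polarized laser.

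Identical overall composition does not help, because neither instrument measures the whole drop. Normalizing does nothing either, since the scale factor cancels in a ratio.

So the difference will mix technique with local composition and crystal orientation, and may mostly reflect where you pointed. It could even repeat across drops if you consistently choose similar-looking spots.

For the instrument comparison, I would use a thin, uniform, single-component film, such as lysozyme alone, and compare two of its bands at marked locations. If you need the mixture, map the full Fourier-transform aperture with the photothermal instrument, average before normalizing, and repeat across several areas to compare the instrument difference with the spatial scatter.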